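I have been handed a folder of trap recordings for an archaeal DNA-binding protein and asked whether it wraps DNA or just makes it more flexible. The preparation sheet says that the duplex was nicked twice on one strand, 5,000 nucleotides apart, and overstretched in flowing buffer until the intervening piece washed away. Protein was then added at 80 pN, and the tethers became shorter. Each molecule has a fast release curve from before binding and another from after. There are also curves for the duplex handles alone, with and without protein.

Most people would begin by fitting the curves before and after binding and assigning the difference to the protein's effect on the strand. Is there any reason I shouldn't?

Overstretching gives me pause, because it usually leaves a peeled complement hanging from the tether. If protein ties that strand to the taut one, each stretches under half the force, and I would see about 0.05 nm/nt of shortening at 80 pN with no wrapping at all. But the piece between these nicks was gone before the protein arrived. The gap has no partner strand to take up tension, so the ordinary analysis is right.

I'll subtract the appropriate handle curve from each release, divide by 5,000, and fit an extensible freely jointed chain. I'll keep the fits above about 10 pN so that secondary structure doesn't distort them. A reduced contour length would be consistent with wrapping, while a reduced persistence length would point to bending or greater flexibility. I'll report both parameters with their spread across molecules.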